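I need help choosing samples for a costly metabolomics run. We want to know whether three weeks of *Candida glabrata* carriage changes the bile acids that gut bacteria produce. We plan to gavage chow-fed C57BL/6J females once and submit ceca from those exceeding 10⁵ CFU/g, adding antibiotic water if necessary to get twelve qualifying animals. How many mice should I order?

Order only a few cages now, and size the main cohort from their carriage on plain water. Antibiotics would themselves change bacterial bile acid metabolism. Drop the cutoff too, because untreated mice can remain colonized at about 10³ CFU/g of cecum, and you might exclude every carrier.

You need a local estimate because outcomes vary from lab to lab, including complete loss in days to two weeks.

Give 10⁸ viable wild-type cells, keeping saline controls in separate cages. Culture individual stools every three or four days and ceca on day 21. Homogenize 50 mg in 1 mL and spread 0.1 mL undiluted on each of two chromogenic Candida plates. Each colony in the combined count then represents 100 CFU/g.

Should a viable dose vanish at that sensitivity, the clearance is real and the metabolomics should wait. Once most mice plateau and finish positive with negative controls, divide twelve by the fraction positive. A supposed fraction of three quarters would mean dosing sixteen. Order the calculated number plus spares and controls, and then book the instrument.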